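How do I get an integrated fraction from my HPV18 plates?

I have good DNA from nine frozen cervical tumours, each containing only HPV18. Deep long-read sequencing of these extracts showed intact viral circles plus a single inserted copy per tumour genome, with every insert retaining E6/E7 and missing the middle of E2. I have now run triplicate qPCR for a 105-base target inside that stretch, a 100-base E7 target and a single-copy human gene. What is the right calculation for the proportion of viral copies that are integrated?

The ordinary E2/E7 calculation is right for these tumours.

A short target reports only on the bases it spans. That causes trouble when breakpoints are unknown, because a virus opened in E1, L2 or L1 can keep its E2 signal and pass for an episome. Such samples need amplicons of 1–2 kb laid across E1 through L1. Your sequencing, however, shows that every insert lacks your E2 target and that the circles are intact. E2 therefore counts circles, E7 counts all copies, and further amplicons would add nothing to this estimate.

1. Check that the no-template wells are negative and that your triplicates agree.
2. Convert each target's Cq values to copies using its own standard curve. Dilute and repeat any sample that is more concentrated than the top standard.
3. Measure an intact HPV18 DNA control several times. Its E2/E7 ratio should be close to one, and its scatter tells you how small a drop you can trust.
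4. Divide E2 copies by E7 copies for each tumour. This is the episomal fraction.
5. Subtract that value from one to obtain the integrated fraction. A ratio of 0.65, for instance, would mean that about 35% of viral copies are integrated. Give an uncertainty based on repeat runs.
6. Calculate viral copies per cell as 2 × E7 copies ÷ human gene copies. This assumes two copies of the human gene per cell, so treat it as approximate in tumours.

Where circles greatly outnumber inserts, the ratio may fall within the scatter of your control. In that case, report that integration was found by sequencing but that its share is too small to measure by qPCR. For the others, report the fraction as calculated, making clear that it refers to viral copies and not to cells.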